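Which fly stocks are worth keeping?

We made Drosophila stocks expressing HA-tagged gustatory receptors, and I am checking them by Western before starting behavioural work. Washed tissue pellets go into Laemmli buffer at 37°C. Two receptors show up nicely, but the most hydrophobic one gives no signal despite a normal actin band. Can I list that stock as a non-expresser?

Not until you have tried room-temperature sample preparation. One hydrophobic receptor can disappear at just 37°C while its relatives and actin look perfect. Aggregation is the suspected reason and may be irreversible, so collect new tissue.

Digest the washed pellet with DNase I so that the lysate can be pipetted without heating. Next add an equal volume of room-temperature 2× Laemmli, giving 2% SDS and 5% β-mercaptoethanol. Split it straight away and give the portions about 45 minutes, one at room temperature and one at 37°C. If tissue is scarce, do only the former.

Blot matched amounts next to untagged flies handled the same way, and expose for a long time. Look below the predicted size too, as these proteins can run roughly 20–25% light. Stick with whichever treatment shows that receptor best, and include both whenever you first blot another.

Support for this fix is sparse, so let your own lanes decide. If neither works, proceed to immunostaining, changes to extraction or transfer, and checks of the transgene and its RNA.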